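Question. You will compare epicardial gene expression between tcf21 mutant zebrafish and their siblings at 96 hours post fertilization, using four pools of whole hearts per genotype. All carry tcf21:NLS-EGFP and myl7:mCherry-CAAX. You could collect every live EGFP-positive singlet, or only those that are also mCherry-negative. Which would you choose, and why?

Model answer. The second option treats anything departing from the expected appearance as contamination. That policy removes real but unusual cases as a group, and what remains seems to confirm the expectation. Someone scoring RNA binding only at a protein's expected gel position can similarly dismiss a minor, slower form that carries all the label.

The dismissed band here is the double-positive population. At this stage it includes ventricular epicardial cells with weak mCherry signal of unknown origin. Excluding it depletes the ventricle and probably enriches the outflow tract. Since losing tcf21 variably reduces ventricular coverage while apparently sparing the outflow tract, the strict gate discards cells from the region of greatest interest.

I would take the first option, after confirming in individual confocal sections of stage-matched hearts that the double-positive cells are epicardial. Because regional shifts can mimic differential expression, I would record each pool's double-positive fraction and match ventricular coverage where possible, confirming that the chosen mutants retain their phenotype. Real doublets remain possible, so I would check for enriched postnb and aldh1a2, and depleted sarcomeric transcripts, relative to red-only cardiomyocytes.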